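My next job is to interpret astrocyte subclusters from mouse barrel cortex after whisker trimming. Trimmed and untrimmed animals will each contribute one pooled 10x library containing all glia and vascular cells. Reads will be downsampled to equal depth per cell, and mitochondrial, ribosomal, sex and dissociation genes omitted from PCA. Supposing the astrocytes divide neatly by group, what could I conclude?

Unequal sequencing depth is the obvious objection, and downsampling answers it. But I'm left with one preparation standing for each treatment. Preparations can overcount particular transcripts, and matching the totals leaves those proportions skewed in every cell. My neat division might therefore record which tube the astrocytes went through, while I read it as a response to sensory loss.

I'd look at the loadings for Cmss1 and Cdk8. These seemingly ordinary genes can be elevated across a whole mouse library and pull subclusters apart, so they go on my exclusion list beside Gm42418 and Malat1. I'd also return to the full dataset and ask which genes shift at least twofold, the same way, in astrocytes, microglia, oligodendrocytes and vessels alike. Any with no common biological theme join the list. Then I'd rerun PCA without them. Only a division that remains, with coherent markers, is worth taking to replicate libraries as a possible effect of trimming.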